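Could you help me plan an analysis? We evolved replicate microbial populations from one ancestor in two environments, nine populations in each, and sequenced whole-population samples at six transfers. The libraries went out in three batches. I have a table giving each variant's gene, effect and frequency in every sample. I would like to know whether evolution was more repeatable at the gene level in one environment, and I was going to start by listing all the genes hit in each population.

Make two lists per population, because your answer may depend on mutations that show up in only one sample.

The usual overlap score is Jaccard similarity, J = |A∩B| / |A∪B|, for gene sets A and B. A fleeting variant or miscall in a gene unique to one population adds to the union alone. If such genes double the union, they halve J, although the lasting changes are untouched. A frequency threshold admits anything that briefly crosses it, and chance overlap between short lists from thousands of genes is far too small for subtracting it to help.

Here is the order I would work in.

1. Remove ancestral, synonymous and low-frequency variants.
2. Count the transfers at which each mutation is detected within each population. Do this before grouping by gene, or two unrelated blips could pass as one lasting change.
3. Make one gene list from all mutations and another from those detected at least twice. They need not have fixed.
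4. Count the genes found only on the first list, and plot that count against environment, read depth and your three batches.
5. For each version, average J within each environment and take the difference. Test it by shuffling environment labels among the eighteen populations, since pairs with a common member are not independent.
6. Restore high-frequency mutations first seen at the last transfer, which had no opportunity to recur, and see whether the answer moves.

Report both effect sizes and P values, using the filtered lists for statements about lasting parallelism. If the gap shrinks towards zero and the less similar environment lost more genes, one-time detections probably explain it. A surviving gap means they are not the whole explanation.

A nonsignificant gap does not establish equality. Also, widely spaced samples can miss real adaptation, while hitchhikers and mapping errors can pass the filter.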